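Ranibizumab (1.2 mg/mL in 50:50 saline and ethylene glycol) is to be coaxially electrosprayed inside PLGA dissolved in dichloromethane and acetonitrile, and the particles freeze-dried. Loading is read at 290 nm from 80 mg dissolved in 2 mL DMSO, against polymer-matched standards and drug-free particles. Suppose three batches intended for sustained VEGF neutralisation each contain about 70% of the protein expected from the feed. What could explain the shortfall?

I first wonder whether freeze-drying has damaged the fragment. It might, but absorbance at 290 nm comes mainly from tryptophan, which remains whether or not the protein binds VEGF. DMSO unfolds samples and standards alike, so lost activity would not read as lost protein. Aggregates would matter only if nearly a third of the protein stayed undissolved and was removed before reading, which seems unlikely if the particles dissolve cleanly.

Could the measurement itself be low? Matched standards and drug-free particles cover polymer absorbance. Ethylene glycol dries slowly, though, and any residue would dilute the protein per milligram of powder. It would have to make up about 30% of the weighed mass to explain everything, and I would expect that to leave a noticeably tacky product.

My likeliest explanation is therefore ordinary physical loss, giving about 70% encapsulation efficiency. An imperfectly concentric jet can shed protein-rich droplets or leave protein outside the shell, to be lost during collection or washing, and some dilute protein adsorbs to the syringe and tubing. If the figure refers to total batch recovery, uncollected particles contribute too. I would assay the collection liquid and equipment rinses to locate the remainder. The 70% describes protein content, and neutralising activity needs its own binding assay.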